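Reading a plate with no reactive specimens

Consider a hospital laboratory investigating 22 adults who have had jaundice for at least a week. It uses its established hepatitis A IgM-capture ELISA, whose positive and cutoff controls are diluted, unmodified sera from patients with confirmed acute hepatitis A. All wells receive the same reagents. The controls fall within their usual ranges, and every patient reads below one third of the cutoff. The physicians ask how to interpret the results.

A control vouches only for the reagents it needs to produce color. In a capture assay, the patient's IgM is held on the plate and must bind antigen, which in turn binds the detection antibody that recruits the enzyme. Trouble arises when a kit substitutes biotinylated IgM for its positive and cutoff controls. That material attaches to streptavidin-enzyme directly, so it passes even when the antigen or detection antibody is useless. Negatives from such a kit remain unverified until an independent, pathogen-specific IgM serum reads positive alongside them.

In this example, the controls are themselves hepatitis A IgM sera. They can produce their expected color only through the complete chain, and a failed antigen or detection antibody would have pulled them down with the patients. Their normal readings show that this did not happen.

The ordinary interpretation therefore applies. Compare each specimen with the cutoff as the insert directs, and report all 22 as hepatitis A IgM not detected. Independent sera remain useful for monitoring sensitivity, but nothing here calls for repeating the plate.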